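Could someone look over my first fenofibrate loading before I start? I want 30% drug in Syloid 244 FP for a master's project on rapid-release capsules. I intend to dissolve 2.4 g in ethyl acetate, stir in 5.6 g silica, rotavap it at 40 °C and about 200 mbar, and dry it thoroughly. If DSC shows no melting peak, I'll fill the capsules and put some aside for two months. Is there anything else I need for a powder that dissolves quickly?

The detail that stands out is the 40 °C bath with the vacuum on while there is still liquid in the flask. With your drug, silica and loading, that gives markedly slower release than boiling the solvent off at atmospheric pressure. Expect to give up roughly 25 percentage points of release across two hours. That choice matters more to initial release than which solvent you use.

Make it this way instead.

1. Dissolve your 2.4 g fenofibrate in 100 mL ethyl acetate, then add the 5.6 g silica.
2. Rotate at 50 rpm and 77 °C with the system open to the atmosphere. Continue until you see no liquid, which can take up to 30 minutes.
3. Now apply vacuum, and dry below 10 mbar for 30 minutes.

Stay with ethyl acetate. Boiling acetone gives an equally good fresh powder, but its release drops in storage, and isopropanol gives slower release and more crystals. Don't raise the loading to shrink the capsules, either, as crystals appear in stored powder at 35%.

Your DSC criterion would let a poor batch through. Powder can be nearly amorphous and still release slowly, so test dissolution before filling. Weigh out 500 mg, which contains 150 mg drug. Add it to 900 mL of 0.1 M HCl with 0.01 M sodium dodecyl sulfate and 0.034 M NaCl, paddle-stirred at 37.5 °C. These are deliberately non-sink conditions. Sample from 5 minutes right through to 120, since the concentration can peak early and then decline.

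To compare fresh and stored powder, take the mean squared difference in percent released across your time points as D, and use f2 = 50 log10[100/√(1 + D)]. Anything below 50 means that the profiles differ.

You should get over 80% out within ten minutes. Fill your capsules from the boiled batch, and repeat the dissolution test at two months.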